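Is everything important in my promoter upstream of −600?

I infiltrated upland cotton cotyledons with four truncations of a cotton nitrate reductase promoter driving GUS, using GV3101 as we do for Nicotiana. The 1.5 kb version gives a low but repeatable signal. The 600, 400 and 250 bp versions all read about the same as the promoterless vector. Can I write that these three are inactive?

Not yet, because GV3101 may be leaving them below detection. Repeat the whole set, including the promoterless vector, in LBA4404. In cotton cotyledons you can hope for about ten times your present signal, or four times what EHA105 would give. Support for those figures is limited, so run your old 1.5 kb stock alongside.

The catch is that LBA4404 turns up wound-responsive genes, as does Silwet L-77. If a key truncation removes defense elements, or you care about stress regulation, make that comparison in EHA105 plus 0.01% Tween 20.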